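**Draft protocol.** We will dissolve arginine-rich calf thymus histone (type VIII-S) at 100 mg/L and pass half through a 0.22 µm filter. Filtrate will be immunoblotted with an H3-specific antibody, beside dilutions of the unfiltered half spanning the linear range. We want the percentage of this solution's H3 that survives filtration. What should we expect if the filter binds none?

**Comments.** Saturated bands would be the common objection, but your dilution series handles that.

You are following one protein in a preparation weighed as a whole, and such weights overstate any single constituent. Type VIII-S is largely H4 and H2 variants, so expect far less than 100 mg/L of H3.

That error matters only if the absolute amount enters the answer. Your sample and standards come from one solution, so its H3 fraction cancels. With no binding, expect about 100% recovery. Proceed as drafted.

1. Load equal volumes of filtrate and of unfiltered solution at 100%, 75%, 50% and 25% strength.
2. Plot H3 signal against strength.
3. Read the filtrate's percentage recovery from that curve.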